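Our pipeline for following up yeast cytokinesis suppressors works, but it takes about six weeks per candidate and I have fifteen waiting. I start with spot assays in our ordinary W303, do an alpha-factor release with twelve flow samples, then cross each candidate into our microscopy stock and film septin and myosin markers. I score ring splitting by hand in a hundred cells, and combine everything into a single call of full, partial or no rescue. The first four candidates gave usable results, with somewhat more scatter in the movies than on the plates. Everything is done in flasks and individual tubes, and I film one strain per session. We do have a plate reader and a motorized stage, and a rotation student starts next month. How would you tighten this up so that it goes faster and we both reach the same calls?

I'd run candidates in parallel and drop the single call. First genotype BUD4 in both stocks: ordinary W303 carries a frameshift often repaired for filming septins. With weakened mitotic exit signaling, repair can leave a suppressor restoring constriction and growth but not timely division, so combine readouts only within one allele.

1. Build marked wild-type and mutant strains with each allele once, then introduce candidates, by transformation where possible.
2. Screen all fifteen by plate reader in triplicate, with wild-type and unsuppressed controls.
3. Release in deep-well blocks, using five time points from your existing curves, reaching the second cycle. Use both alleles for growth and flow.
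4. Film four to six strains per session in a chambered slide, including controls: the repaired set, plus the frameshift mutant with and without suppressor.
5. Score growth, DNA content, splitting and constriction separately, counting septin fading as its own category.

Set written cutoffs using your first four candidates, then both score the same fifty cells blind, refining the rules until you agree on about 90%.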